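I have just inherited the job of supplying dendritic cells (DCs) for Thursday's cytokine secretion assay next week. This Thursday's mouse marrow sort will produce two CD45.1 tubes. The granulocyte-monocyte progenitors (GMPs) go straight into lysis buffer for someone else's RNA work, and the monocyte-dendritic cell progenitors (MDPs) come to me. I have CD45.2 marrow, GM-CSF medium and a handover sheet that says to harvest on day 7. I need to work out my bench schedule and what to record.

My first question is which progenitor ends up in my wells, because that decides the date. If I were growing the GMPs, next Thursday would be much too early. Their MHC II-high DCs, which are mainly CD32b-positive, peak after the second week, and I would need a three-week culture. But that tube is being lysed. I am plating MDPs, whose DCs peak by about day 7, so I will follow the sheet.

On sort day, I will put 500–1,000 MDPs into each well of a 48-well plate with 50,000 CD45.2 marrow cells in GM-CSF medium. I will leave out IL-4 and FLT3 ligand, since I cannot assume the same timing with them.

On Monday, which is day 4, I will swap half the medium for fresh GM-CSF medium, taking care not to draw up the floating cells.

On day 7, I will collect whatever is floating or comes away with gentle pipetting. I will not scrape, because I want the adherent macrophages to stay on the plastic. After counting live cells, I will stain for viability, CD45.1, CD45.2, CD11c and MHC II, and sort live donor cells that are CD11c+ and MHC II-high. That removes the filler's own DCs, along with macrophage-like donor cells and MHC II-intermediate precursors.

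I will also stain a small sample for CD32b, having first made sure that our CD16/32 block does not hide it. DCs this young from MDPs should be mostly negative. That is only a supporting check, and CD45.1 remains my evidence of origin.

For the record, I will multiply the live count by the donor fraction and by the DC fraction among donor cells. I do not yet know what our medium yields per well, so I will plate some spares and use this figure to size later batches. The assay can stay where it is in the calendar.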